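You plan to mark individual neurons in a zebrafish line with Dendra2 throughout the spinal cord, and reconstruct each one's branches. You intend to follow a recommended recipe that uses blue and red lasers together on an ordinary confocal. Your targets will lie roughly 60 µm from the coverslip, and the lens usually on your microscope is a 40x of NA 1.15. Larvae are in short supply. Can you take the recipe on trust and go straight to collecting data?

The usual approach, 405 nm conversion, can redden cells at other depths and lend their branches to your target. The two-laser recipe, primed conversion, can avoid this in larval spinal cord, but you need to check it under your conditions.

Depth and lens both matter. With a 60x NA 1.30 silicone objective, the converted zone in gel is about 4 µm thick at 20 µm depth and about 8 µm at 50 µm, with some conversion beyond those widths. Tissue may differ. Lenses of NA 1.05–1.25 give zones two to three times as wide, although NA is not their only difference.

Borrow the 60x lens and mount the targets as shallowly as possible. Apply 473 nm at 2–4 µW with 635 nm at 1–2 mW, measured at the sample, over a 4–5 µm circle at 2 µs per pixel for several seconds to a minute.

Spend one larva converting several cells by each method, at working depth and to equal, unsaturated red brightness. Examine side views. If both spread, try shallower cells before considering a beam-separating filter. If both are clean, use 405 nm. Adopt the recipe if it alone keeps neighbors clean.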